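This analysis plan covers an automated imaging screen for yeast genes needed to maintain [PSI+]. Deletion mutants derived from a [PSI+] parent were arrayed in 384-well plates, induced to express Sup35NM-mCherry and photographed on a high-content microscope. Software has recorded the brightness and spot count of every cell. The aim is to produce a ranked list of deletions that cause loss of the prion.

The existing spot counts will not be used to call prion loss. Sup35NM-mCherry is mostly diffuse even in [PSI+] cells, so mutants that retain the prion would fill the hit list. Filtering for bright cells cannot solve this, because the signal probably comes largely from soluble cleavage products. Diffuse wells will be coded as undetermined.

The array will be imaged again using Sup35NM-GFP. Each plate will include the [PSI+] parent and a [psi-][pin-] strain with the identical construct. Induction will use 50 µM copper sulfate for the minimum time that yields clear parental foci. Any plate on which the parent remains diffuse will be excluded and repeated.

Each well's score will be the number of cells with foci divided by the number analysed. Rings and rods will form a separate class, since they suggest new aggregation. Candidates will be ranked by how far their scores fall from the parent's toward the negative control's. Loss will be reported only after semi-denaturing agarose electrophoresis confirms that SDS-resistant Sup35 is absent.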